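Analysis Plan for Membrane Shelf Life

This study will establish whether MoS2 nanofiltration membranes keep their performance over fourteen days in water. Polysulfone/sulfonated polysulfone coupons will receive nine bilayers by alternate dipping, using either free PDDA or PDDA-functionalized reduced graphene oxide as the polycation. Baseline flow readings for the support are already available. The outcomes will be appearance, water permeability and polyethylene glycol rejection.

The primary analysis will use coupons dried at 60 °C for 10 minutes after their final rinse and before storage. Immersing never-dried coatings can detach them, and the resulting leakage could be mistaken for chemical aging. Heating will be timed strictly because a fully dehydrated support loses its permeability.

Support for this treatment comes from visual observation at one drying condition. We will therefore soak undried controls alongside and inspect every jar for floating brown film and exposed support.

Permeability will be calculated as volume/(area × time × pressure) for both coatings and bare support, with and without drying. A decline exceeding the bare support's will be read as possible restacking. We anticipate a modest loss with the nanosheet polycation and a larger one with free PDDA.

Stability will be judged by steady-state rejection, 1 − permeate concentration/feed concentration, on days zero and fourteen. High flux will not count as proof of integrity. Faded or leaking coupons will be examined for detachment before oxidation is considered. We will adopt the mildest drying that prevents peeling.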